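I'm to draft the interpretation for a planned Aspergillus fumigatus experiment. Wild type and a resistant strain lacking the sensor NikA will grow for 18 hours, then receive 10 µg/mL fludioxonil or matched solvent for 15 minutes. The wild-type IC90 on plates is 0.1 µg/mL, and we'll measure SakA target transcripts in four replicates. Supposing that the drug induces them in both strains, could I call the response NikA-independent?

Most people would ask whether solvent or handling caused the induction, but the matched controls cover that.

The harder problem is inferring unimportance from an outcome that survives one deletion. Where two paths converge, either may keep the outcome going. An Alix protein fragment behaves like this in binding tests: it can lose one of its two holds on a partner and still come down with it.

NikA would be my lost hold, and an input opened by a hundredfold excess over the IC90 would be the remaining one. I'd be declaring the sensor unnecessary from the very condition that obscures it.

I could say only that some induction occurs without NikA at 10 µg/mL, through an unknown route. In such cultures the sensor is required at one and ten times the IC90, and only partly bypassed at a hundred. Before drafting anything broader, I'll request 0.1 and 1 µg/mL alongside the existing treatments in both strains. My conclusion will rest on the lowest doses that clearly activate wild type, and will name the concentrations that it covers.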